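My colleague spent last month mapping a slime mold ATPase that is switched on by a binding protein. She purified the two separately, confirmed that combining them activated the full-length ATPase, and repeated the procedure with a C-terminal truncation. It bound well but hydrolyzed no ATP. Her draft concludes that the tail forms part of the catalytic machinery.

The conclusion is premature. The partner may keep newly made ATPase from aggregating, and the truncation may depend on that protection even though it still binds and the intact enzyme recovers. She should co-express each form with the partner, purify unaggregated complexes, and assay equal enzyme amounts with saturating partner beside her mixed samples, normalizing to full length within each route. Restored activity would show that catalysis does not need the tail, while an inactive, soluble complex would support a requirement. Evidence for this effect is slim, so only testing her truncation will tell.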